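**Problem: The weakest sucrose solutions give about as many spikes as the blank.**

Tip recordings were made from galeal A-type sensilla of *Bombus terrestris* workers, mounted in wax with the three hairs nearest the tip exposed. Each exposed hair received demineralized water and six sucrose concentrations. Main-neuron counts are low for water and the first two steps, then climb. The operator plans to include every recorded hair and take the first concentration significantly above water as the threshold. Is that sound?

**Answer:** Yes. Comparison with water becomes misleading when hairs 4–6 are included, because their stronger water firing cannot be sorted from sugar spikes and fades as solute is added. This mount exposed only hairs 1–3, which respond little to water, so there is nothing to exclude. Flat counts at the weakest steps are expected below threshold.

Go ahead with all the recordings. Fit concentration as a factor, with random intercepts for bee and hair within bee. Report the lowest concentration exceeding water after multiplicity correction, along with the preceding step.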